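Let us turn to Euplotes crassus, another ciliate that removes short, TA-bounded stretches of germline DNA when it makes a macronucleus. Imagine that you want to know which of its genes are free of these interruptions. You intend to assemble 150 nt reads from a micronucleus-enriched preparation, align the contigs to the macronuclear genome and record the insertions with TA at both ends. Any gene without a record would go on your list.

Your list depends on the absence of calls, so you need to know what the caller overlooks. In Paramecium tetraurelia, short reads, BLAT and a TA filter miss about one element in twenty, including pairs with only a base or a few between them. In Euplotes, that is something to anticipate and test.

Map the reads themselves to the macronuclear genome and find where unusually many alignments stop, discounting chromosome ends. Don't demand TA; use it afterwards as a check. Take a few dozen uncalled positions, add simulated pairs and matched singles, and watch them pass through each stage.

If pairs emerge as one insertion and are thrown out, try splitting that insertion into two TA-bounded deletions whose removal exactly restores the macronuclear sequence. Accept this once test pairs return, singles stay whole and spanning reads confirm real examples. If the sites never enter the contigs, try local reassembly. If masking removes them, revisit the masking. If nothing is lost, keep your pipeline. In every case, hold back any gene with an unresolved read signal from your list.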